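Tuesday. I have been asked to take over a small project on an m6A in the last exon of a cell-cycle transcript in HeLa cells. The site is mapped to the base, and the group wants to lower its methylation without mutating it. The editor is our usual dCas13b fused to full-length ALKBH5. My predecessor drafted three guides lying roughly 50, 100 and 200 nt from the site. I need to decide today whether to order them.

None of these guides covers the adenosine, so is that a problem? It would be with dLwaCas13a joined by a short linker to just the ALKBH5 catalytic domain. That editor appears to need its spacer over the methylated base, and it can fail with a guide only a few nucleotides away.

Our plasmid, however, carries dCas13b and the whole enzyme. This construct works from flanking guides, with a reported reach extending to kilobases. I have no reason to impose another editor's narrow window on it, and leaving the site unpaired suits ALKBH5's preference for single-stranded RNA.

I will check that the three guides are unique and order them as drafted. Each will be compared with a non-targeting guide and a catalytically inactive fusion. I will measure the site by SELECT, normalising to an unmethylated position on the same transcript and to control cells, and keep the guide with the highest 2^(−ΔΔCt), since more product means less methylation. Given the long reach, I will also assay other mapped sites on the transcript.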